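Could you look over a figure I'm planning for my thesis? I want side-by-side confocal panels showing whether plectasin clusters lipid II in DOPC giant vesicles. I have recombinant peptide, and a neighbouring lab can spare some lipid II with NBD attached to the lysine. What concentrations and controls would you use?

Change the probe first. With NBD on the lysine, plectasin gives no visible clusters despite being able to assemble, so your figure would mislead. Clusters do show with NBD at the far end of the isoprenyl tail, which needs custom synthesis. Use that version at 0.4 mol% in DOPC, with untreated vesicles in one panel and 1 µM plectasin in the other. Then confirm assembly without dye by adding atomic force micrographs of plectasin on membranes with 1% native lipid II and with none.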